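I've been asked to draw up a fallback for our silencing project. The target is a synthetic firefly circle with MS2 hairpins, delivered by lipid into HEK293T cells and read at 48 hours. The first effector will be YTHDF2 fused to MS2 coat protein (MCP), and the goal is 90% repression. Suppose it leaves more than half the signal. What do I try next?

My instinct is to list more proteins known to destroy circles, which would mean sorting candidates by their natural substrates again. Yet once a protein is fastened to an RNA, its usual chemistry says little about its strength. It probably can summon other decay or translation-blocking factors, whatever it does itself.

So by insisting on proteins that need no RNA ends, I could spend weeks on modest repressors and decide that circles resist silencing. A weak YTHDF2 result wouldn't even imply a faulty tether, since about 40% repression is what it manages on plasmid-derived circles.

The fallback should be CNOT7 and DCP1A, from the tail-removal and cap-removal pathways. On limited evidence, either can take over 90% off a synthetic circle's output. I won't add DCP2 for being the real decapping enzyme, as it fails on plasmid reporters, whereas CNOT7 represses even when inactivated. I'll deliver each MCP fusion as capped, tailed mRNA, at 6:1:1 with the target and a hairpin-free Renilla circle, and look for firefly/Renilla at a tenth of the Flag-MCP value or below.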